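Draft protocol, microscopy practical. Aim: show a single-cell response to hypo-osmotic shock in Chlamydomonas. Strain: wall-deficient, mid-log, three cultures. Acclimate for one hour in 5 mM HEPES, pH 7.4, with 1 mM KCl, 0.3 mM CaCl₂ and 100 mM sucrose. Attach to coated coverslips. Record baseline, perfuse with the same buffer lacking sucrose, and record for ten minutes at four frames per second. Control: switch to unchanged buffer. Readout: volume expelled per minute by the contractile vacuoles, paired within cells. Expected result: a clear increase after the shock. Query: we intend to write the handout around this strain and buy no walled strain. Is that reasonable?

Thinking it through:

The textbook expectation is that removing sucrose increases water entry and the contractile vacuoles pump harder. Your step runs from roughly 110 to 10 mOsm. The starting medium should still be more dilute than the cytoplasm, so I expect slow but measurable baseline cycling, followed by a substantially larger inward gradient.

What could make a wall-deficient strain show no increase? The strongest possibility is that the cells swell and burst before the vacuoles catch up. Yet Chlamydomonas relies on these vacuoles for its water balance, and wall-deficient strains grow routinely in dilute media without osmotic support. A few fragile cells may fail, but wholesale lysis after this modest step seems unlikely. Alternatively, losing the wall might alter mechanical signalling. That could matter if you were measuring a signalling event, but your readout follows water balance: once a surviving cell stops swelling, it must expel whatever enters. Dumping solutes could reduce that load, though hardly enough to cancel the whole step straight away.

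Could the recording miss a real increase? Vacuole cycles take on the order of ten to thirty seconds, so four frames per second over ten minutes should capture many of them well. Volume per minute registers the response whether it comes through larger vacuoles or faster cycling. Pairing handles differences in cell size, and your unchanged-buffer switch covers the effects of flow and illumination.

None of these objections outweighs the straightforward prediction, and I am fairly confident your students will see a clear increase. Go ahead and write the handout around this strain, without buying a walled one.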